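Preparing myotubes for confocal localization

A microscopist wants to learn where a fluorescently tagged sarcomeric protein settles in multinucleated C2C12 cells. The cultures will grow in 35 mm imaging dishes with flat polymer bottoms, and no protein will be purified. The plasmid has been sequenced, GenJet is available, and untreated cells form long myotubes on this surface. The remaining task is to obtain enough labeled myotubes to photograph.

Imaging depends on successful fusion just as protein production does. The supplier's method of transfecting detached cells and replating them leaves few myotubes, and those are small and dim. Deliver the DNA to myoblasts already attached in the imaging dish.

Grow the cells to roughly 95% confluence. Let 2 µg plasmid and 8 µL GenJet stand in 200 µL serum-free DMEM for 15 minutes at room temperature. Exchange the culture medium for another 200 µL of serum-free DMEM and drip on the mixture, checking that the whole layer is wet. Allow 20 minutes at 37°C, then add 2 mL warm growth medium. About 3.5 hours afterward, rinse with PBS and begin differentiation in medium containing 2% horse serum and 1 µM insulin. Feed daily. Postponing transfection until myotubes have matured does not work.

These conditions rest on limited experience with a myosin fragment. For another protein, follow fusion and fluorescence daily to choose an imaging day, bearing in mind that the sheet may lift after about a week.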